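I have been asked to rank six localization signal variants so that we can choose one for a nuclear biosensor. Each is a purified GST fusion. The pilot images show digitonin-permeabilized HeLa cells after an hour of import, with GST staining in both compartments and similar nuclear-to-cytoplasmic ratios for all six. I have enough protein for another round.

Cargo can cling to cytoplasmic remnants through the washes, so my ranking could partly reflect stickiness. I will repeat the imports with 0.01% Triton X-100 in every mix. My instinct is to avoid detergent, but nuclei can keep importing at this dose. The evidence is thin, so I will compare it with no blocker and 1% BSA, the slightly weaker fallback. I cannot assume 0.1% BSA would do. Before ranking, I will confirm that nuclei exclude PARP antibody after the full hour, without further permeabilization, yet stain after 0.25% Triton.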